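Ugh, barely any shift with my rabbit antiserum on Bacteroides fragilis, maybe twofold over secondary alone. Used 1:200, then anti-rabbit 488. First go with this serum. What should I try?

My best bet is that the serum doesn't match what your cells display. B. fragilis capsules differ between strains and switch on and off, so check what the immunogen was and look for a small bright population hidden by the median.

1. Stain the immunizing strain alongside yours. If only that one is bright, suspect strain specificity or phase variation, and try several colonies.
2. The serum may be too dilute. Titrate from 1:25 to 1:1,600 on about a million cells, with matched preimmune or normal rabbit serum.
3. Background may be hiding the shift. If secondary alone exceeds unstained cells, dilute it further and block with 1% BSA.

Dot blot washed cells the same day. A strong spot points to your flow conditions or a buried antigen, while a blank suggests changing serum.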